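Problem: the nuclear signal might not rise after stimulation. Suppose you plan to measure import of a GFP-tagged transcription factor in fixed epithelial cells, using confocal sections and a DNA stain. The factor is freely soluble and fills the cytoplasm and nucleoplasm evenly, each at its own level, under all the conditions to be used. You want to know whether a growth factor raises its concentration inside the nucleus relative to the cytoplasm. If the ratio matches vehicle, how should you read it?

Use the ordinary nuclear-to-cytoplasmic ratio, and read an unchanged value as no detectable nuclear accumulation.

A mask-based score misleads when a protein gathers beside an organelle, as overexpressed RalA does beside mitochondria in CCCP-treated human cells. That signal gets no credit, and it lowers a normalized score if it enters the surrounding reference region. Your factor is evenly distributed within each compartment under every condition, so there is no pool collecting outside the nuclear edge. The concentration inside the mask is also exactly what you want to know.

1. Acquire a section through the middle of the nuclei in randomly chosen fields. Keep laser power and detector settings the same for growth factor and vehicle, with the signal below saturation.
2. Threshold the DNA channel to outline each nucleus. Separate touching nuclei and discard cells cut by the image border.
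3. Shrink each outline slightly to define the nuclear region, and draw a narrow band outside the original outline, within the same cell, to sample cytoplasm.
4. Measure mean GFP intensity in both regions, and subtract the mean of a cell-free area from each.
5. Divide the corrected nuclear mean by the corrected cytoplasmic mean for every cell.
6. Average the ratios for each condition within each independent experiment. Compare growth factor with vehicle using experiments as the replicates, and calculate the difference with its confidence interval.

A higher ratio means that the factor has shifted toward the nucleus. If the ratio matches vehicle, report that the growth factor produces no detectable nuclear accumulation at that dose and time, and give the difference and interval alongside the statement.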